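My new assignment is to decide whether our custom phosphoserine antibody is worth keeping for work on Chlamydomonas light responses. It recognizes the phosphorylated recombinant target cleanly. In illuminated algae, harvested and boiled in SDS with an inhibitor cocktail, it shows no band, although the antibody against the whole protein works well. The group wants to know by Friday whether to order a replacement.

Every algal sample was boiled in SDS. That can silence a phospho-epitope despite inhibitors while the protein remains visible, so a replacement antibody or enrichment might fail too. The evidence comes from yeast and is slight, which means I need to check it here.

I will split one illuminated culture, boiling half and breaking half with glass beads in cold Triton buffer plus inhibitors. The bead sample stays unheated through loading. I will blot equal amounts for phosphorylated and total target. A phosphatase-sensitive target band appearing only after bead lysis would justify keeping the antibody and changing the extraction.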